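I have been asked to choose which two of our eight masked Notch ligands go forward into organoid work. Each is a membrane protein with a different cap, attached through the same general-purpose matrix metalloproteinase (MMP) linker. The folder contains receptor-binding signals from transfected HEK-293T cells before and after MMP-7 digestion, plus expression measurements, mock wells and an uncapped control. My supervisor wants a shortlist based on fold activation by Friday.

A quick ranking could discard our best cap. Fold activation divides by the undigested signal, and HEK-293T can push that almost to maximum because it expresses MMP-2, -11, -15, -16 and -17. Repeating with marimastat would still leave background in my denominator.

Friday's list must therefore be provisional. I will give each cap a length-matched 3C linker, whose protease these cells lack. Caps that remain leaky need redesign, while those that become quiet implicate host cutting.

For the final ranking, I need a sequence-verified line lacking all five genes, even if that takes weeks. Once it matches parental cells for uncapped ligand production, I will repeat the binding assay in it, normalize to expression, and calculate leak as (undigested − mock)/(unmasked − mock). I will advance the two least leaky candidates that match their 3C partners and recover roughly full binding after digestion.

The evidence is thin and labs disagree, so I will also tag the caps and blot undigested samples for smaller, tagless ligand.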